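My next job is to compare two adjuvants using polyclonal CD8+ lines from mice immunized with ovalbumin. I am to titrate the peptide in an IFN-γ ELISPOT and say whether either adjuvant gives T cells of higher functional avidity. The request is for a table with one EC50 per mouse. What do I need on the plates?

Matching EC50s can hide different low-dose responses, as happens with human Gag293-specific CD4+ lines. Whether mouse CD8+ lines do this is an open question, so I'll look. I'll dilute from 4 µM to about 10 pM, further if anything stays positive, and check that no-peptide backgrounds match. Beside each EC50 goes the lowest dose reaching twice background. Bigger responses stay positive longer, so I'll also subtract background and divide each curve by its maximum. If a low-dose gap survives, I'll report it too. Otherwise I'll give EC50, with response size listed separately.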